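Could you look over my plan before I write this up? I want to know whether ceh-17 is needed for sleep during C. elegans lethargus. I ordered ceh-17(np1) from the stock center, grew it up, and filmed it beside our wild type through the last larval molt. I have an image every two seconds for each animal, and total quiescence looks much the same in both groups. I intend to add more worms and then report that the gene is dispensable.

Comparing a stock with wild type tests every genetic difference between them, and adding worms only makes that mixed comparison more precise. Your stock also carries fln-2(ot611). This allele or another background variant masks a quiescence deficit that emerges after outcrossing. I would proceed as follows.

1. Genotype fln-2 by sequencing or allele-specific PCR in the mutant, the control and the males you will cross.
2. Backcross to verified wild type, and recover homozygous np1 animals lacking ot611.
3. Film wild type, the stock and the outcrossed line under matched conditions. Compare quiescent fractions in ten-minute windows, bout durations and lethargus length.
4. Regress sleep bout duration on preceding motion bout duration, genotype and their interaction, with animal as a random effect. Wild type sleeps longer after longer activity. That relationship is impaired in both mutant backgrounds, so start on your existing movies today.

Expect the outcrossed line to sleep less within a lethargus of normal length. Rescue would strengthen attribution to ceh-17. For now, write only that the tested stock had similar total quiescence.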